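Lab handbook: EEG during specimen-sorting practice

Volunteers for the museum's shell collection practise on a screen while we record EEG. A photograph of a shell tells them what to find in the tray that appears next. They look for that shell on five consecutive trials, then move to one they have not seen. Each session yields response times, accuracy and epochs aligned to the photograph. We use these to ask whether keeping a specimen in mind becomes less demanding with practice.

1. Reference to averaged mastoids and subtract the 200 ms before the cue, because polarity depends on these choices.

2. Before naming any late component, combine all presentations, plot Fz, Cz and Pz individually, and map 475–700 ms. This step matters most. Centroparietal positivity indicates a late positive component (LPC), but photographs can give a frontocentral negative slow wave, which Pz alone may miss.

3. For a negative wave, export each volunteer's signed Cz mean in that window for every presentation. Positive peaks misrepresent a negativity, and rectifying discards its sign.

4. Measure the N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from the combined map) separately, since novelty and familiarity also change.

5. Run a Greenhouse–Geisser-corrected ANOVA, keeping presentations one and two distinct, and subtract the first from the mean of the rest. A positive result means the negativity shrank. An LPC label would wrongly imply growing demand.

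6. Compare with speed and accuracy before discussing effort, because the slow-wave interpretation rests on little evidence.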